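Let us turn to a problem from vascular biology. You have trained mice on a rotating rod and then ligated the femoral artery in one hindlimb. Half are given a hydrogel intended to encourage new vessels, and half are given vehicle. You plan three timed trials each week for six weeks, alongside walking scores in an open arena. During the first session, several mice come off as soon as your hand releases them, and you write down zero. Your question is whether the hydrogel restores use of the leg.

Before you write that zero, ask whether the mouse tried. An animal that performed well in training can still refuse after surgery.

Suppose a fraction p refuse regardless of ability, and real latencies have mean m and standard deviation s. Counting refusals as zeros gives a mean of (1 − p)m and a variance of (1 − p)s² + p(1 − p)m². If a quarter of each group refuse, you lose a quarter of your treatment difference. Yet throwing out every zero flatters recovery, because some belong to your most disabled mice.

The step that matters most is to record effort separately from time, under rules you fix beforehand. These mice have healthy forelimbs, so define an attempt as grasping the rod with the forepaws and trying to remain there. Film each placement, and have a blinded operator mark the attempt first.

A mouse that tries but cannot support itself is coded as unable and scores 0 s. One that tries and falls later gets its latency. One that never grasps, simply lets go, or jumps gets a rest and up to two retries. Check it for pain and illness, and see whether it grips a cage lid. If it still makes no attempt, code refusal and leave the latency empty.

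Your sheet needs columns for grasp, hindlimb stepping, outcome, retries, latency, weight and arena score. Average the attempted trials in each session, including true zeros, and treat a session without attempts as missing. Report refusals by group and week. Because a bad leg may itself discourage trying, repeat the analysis with refusals as zeros and say whether your conclusion changes.

Finally, have a second blinded rater code the films, review zeros from mice that walk well, and compare late declines with weight. Allow for refusals in your sample size, and keep the arena score primary until a pilot shows good participation. The grasp rule is reasoned but unvalidated, it fails if the forelimbs are impaired, and it does not promise to reveal a benefit.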